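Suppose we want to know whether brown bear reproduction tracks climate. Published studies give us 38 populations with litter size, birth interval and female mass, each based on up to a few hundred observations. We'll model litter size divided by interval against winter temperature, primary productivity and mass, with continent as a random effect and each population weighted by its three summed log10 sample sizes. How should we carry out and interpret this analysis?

A weighted mixed model lets better-measured populations pull harder on the fitted slopes, in proportion to their relative weights. We might wonder whether a few intensively studied populations could then dictate the climate relationship, but that would require very unequal weights, and the logarithms prevent it. A population with 10 observations for each trait gets a weight of 3, while one with 300 for each gets about 7.4. A thirtyfold difference in effort becomes roughly a 2.5-fold difference in weight. Even if one population had the larger weight and all 37 others the smaller, it would hold only about 6% of the total. We can keep the weighting as planned.

We first calculate reproductive rate as cubs per female per year, using consistent definitions of litter size and interval, and match temperature and productivity to each study's location and years. We standardise the three predictors, check how strongly they correlate, and fit them together with a random intercept for continent. We then inspect residuals for curvature and unequal spread, taking the log of the rate if needed. With so few continents, that term serves to absorb broad regional differences, and its variance will be only loosely estimated.

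We report each slope with its confidence interval. A positive temperature slope means that populations with milder winters produce more cubs per year at a given productivity and female mass, and the productivity slope is read in the same way. Because climate may act partly through body size, we also fit the model without mass to describe the overall association. An interval clear of zero supports a relationship, a narrow one around zero indicates little association, and a wide one leaves the question open. Clear temperature or productivity slopes would let us conclude that reproduction tracks those conditions across brown bear populations.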